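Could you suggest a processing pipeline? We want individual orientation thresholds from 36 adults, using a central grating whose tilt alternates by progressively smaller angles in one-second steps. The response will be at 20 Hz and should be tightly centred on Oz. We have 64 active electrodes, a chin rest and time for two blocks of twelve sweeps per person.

Start from the geometry: you need to detect a narrow peak as it fades into a wide background. Sensors beside such a peak see most of its noise and only part of its signal. Subtracting them therefore leaves something smaller that is often easier to detect.

For you, the background is posterior brain activity. A whole-head average would leave it largely intact and could add jaw and movement artifacts. Responses to small tilts would miss significance, and you'd mistake noisy participants for ones with coarse orientation sensitivity.

A small occipital reference acts as an approximate Laplacian, and can give higher z-scores and more reliable orientation thresholds. Repair bad channels and verify the compact peak on an average-referenced map. Then subtract the mean of Oz, O1, O2, POz and Iz from every channel.

Average the trials for each step in the time domain and take the Fourier amplitude at 20 Hz. Convert it to z using the mean and standard deviation of the bins at 13–18 and 22–27 Hz. For each person, use the single electrode with the highest mean z over the larger half of the tilts. Going from large tilts to small, put the threshold at the last nonsignificant step for which at least three of the preceding four exceed 2.33.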